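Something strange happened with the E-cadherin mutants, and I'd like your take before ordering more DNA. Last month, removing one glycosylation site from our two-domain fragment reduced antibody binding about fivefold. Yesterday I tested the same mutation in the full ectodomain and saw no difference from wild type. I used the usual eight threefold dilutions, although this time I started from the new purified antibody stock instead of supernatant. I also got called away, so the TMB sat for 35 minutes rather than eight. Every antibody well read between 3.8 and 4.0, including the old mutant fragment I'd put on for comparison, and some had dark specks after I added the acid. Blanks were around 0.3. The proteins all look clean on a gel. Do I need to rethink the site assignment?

No, keep the assignment as provisional and hold off on the DNA. Yesterday's plate was saturated, so it couldn't have shown a difference. Your old mutant fragment lost its known fivefold drop too, and readings of 3.8 to 4.0 are at the reader's ceiling. The dark specks fit with precipitated product from overdeveloped TMB.

The 35 minutes is the main suspect, but the purified stock may also be far more concentrated than your supernatant. Eight threefold dilutions span about 2,000-fold, and even the last was maxed out, so I'd correct both. Diluting and rereading the old wells won't reliably rescue them once product has precipitated.

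Repeat with wild-type and mutant versions of both the fragment and the ectodomain on one plate, in duplicate and at matched coating concentrations. Start the purified antibody at about 1 µg/mL and run twelve threefold dilutions, using a second plate if needed but keeping each pair together. Include a series of the old supernatant if you have any. Stop at eight minutes, aiming for a top signal of 1.5 to 2, read promptly, and compare EC50s. If you're called away again, add the acid early.

The blanks should fall below about 0.1. If they don't, wash more thoroughly and check the conjugate dilution. If the curves are still flat at the top, recheck the stock concentration and dilute further.

Once the fragment shift is back, you can trust the ectodomain comparison. A similar shift supports your assignment. If only the fragment is affected, the mutation may be destabilizing it, or bivalent binding may be masking an affinity loss on the ectodomain. I'd then compare them with a Fab or by monovalent BLI. If the ectodomain still shows no shift, the antibody may need that glycan only on the fragment, or other sites may compensate, and combined knockouts would then be worth ordering. Keep 1 to 2 mM calcium in the buffers throughout, using TBS to avoid precipitation, because E-cadherin's conformation depends on it.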